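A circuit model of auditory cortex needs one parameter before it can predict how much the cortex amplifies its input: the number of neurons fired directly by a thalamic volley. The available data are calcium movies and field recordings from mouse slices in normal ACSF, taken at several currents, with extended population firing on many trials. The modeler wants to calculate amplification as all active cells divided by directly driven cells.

At current I, slow imaging counts N(I) = D(I) + R(I), the direct plus the network-recruited cells. Lowering I removes R only below the threshold for UP states, or recurrent bursts. That threshold often appears to lie beneath the direct-spiking threshold, so D collapses too, inflating amplification. Evidence is limited, so measure both thresholds.

It follows that R must be removed at fixed I. Pick a current giving reliable UP states in normal ACSF and none in high-divalent ACSF, with the early field potential intact. Then D ≈ N(high-divalent), and amplification ≈ N(normal)/N(high-divalent). Raised spike thresholds may still bias this ratio upward.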